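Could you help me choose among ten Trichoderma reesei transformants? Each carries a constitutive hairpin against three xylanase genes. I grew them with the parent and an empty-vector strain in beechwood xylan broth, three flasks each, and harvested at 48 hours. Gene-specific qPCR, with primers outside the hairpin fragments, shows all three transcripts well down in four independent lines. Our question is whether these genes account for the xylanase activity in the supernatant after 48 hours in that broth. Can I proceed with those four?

The usual approach is to pick lines from a culture screen, and its flaw is that knockdown may not carry over to other growth conditions. Even with a constitutive hairpin, a gene silenced in broth can escape or exceed wild-type levels in a host. However, you will score activity in the medium you screened, at the same age. Your screen is sufficient, so go ahead with the four.

1. Grow them with both controls in at least three fresh flasks each, keeping the medium and harvest time unchanged.
2. Assay the supernatants and record biomass, so that poor growth is not mistaken for a specific loss of enzyme.
3. Save mycelium from those flasks to confirm each target's knockdown against stable reference genes. Include any untargeted xylanase paralogs.
4. Check that the independent lines agree and that the empty-vector strain behaves like the parent.

Activity may fall less than the transcripts do, since other enzymes can contribute. State your conclusion for xylan broth at 48 hours.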